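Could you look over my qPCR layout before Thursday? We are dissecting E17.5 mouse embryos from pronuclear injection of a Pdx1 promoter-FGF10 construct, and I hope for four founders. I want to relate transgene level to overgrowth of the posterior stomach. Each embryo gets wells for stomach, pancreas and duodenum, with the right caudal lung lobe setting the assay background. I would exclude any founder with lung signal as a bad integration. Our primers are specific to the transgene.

Early lung briefly expresses a little PDX1, and FGF10 driven by that promoter appears to keep the expressing cells around. Lung signal is therefore expected from your construct. Using it as background could distort your measurements, and your exclusion rule would discard valid founders. Here is what I would do.

1. Set background with matching organs from nontransgenic littermates, and include reactions without reverse transcriptase.
2. Photograph each whole lung, looking for oversized lobes and widely spaced end branches. Plan on about half of founders being malformed, though that estimate is loose and transcript detection may differ.
3. Most importantly, give all five lobes their own tubes and wells. Sometimes only one is abnormal, so the caudal lobe cannot represent the rest.
4. Fix part of each lobe for transgene in situ hybridization at several depths, because producing clusters can be tiny. Co-stain for FGF10 and PDX1 to test the persistence explanation, which remains an inference.
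5. Retain every founder in the stomach analysis. Lung involvement recurring across independent founders points to the construct itself.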